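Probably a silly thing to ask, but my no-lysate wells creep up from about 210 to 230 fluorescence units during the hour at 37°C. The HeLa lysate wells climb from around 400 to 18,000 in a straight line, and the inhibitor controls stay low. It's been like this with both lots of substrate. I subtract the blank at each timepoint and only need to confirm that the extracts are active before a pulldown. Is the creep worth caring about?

No, your extracts are clearly active, so go ahead with the pulldown. The blank rises by 20 units while the lysate gains about 17,600, which makes the creep roughly 0.1% of your signal.

A drift that small is normal, usually from slight spontaneous substrate hydrolysis or the plate settling to temperature. Subtracting the blank at each timepoint already takes care of it, and the low inhibitor controls show that the signal is the activity you meant to measure.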